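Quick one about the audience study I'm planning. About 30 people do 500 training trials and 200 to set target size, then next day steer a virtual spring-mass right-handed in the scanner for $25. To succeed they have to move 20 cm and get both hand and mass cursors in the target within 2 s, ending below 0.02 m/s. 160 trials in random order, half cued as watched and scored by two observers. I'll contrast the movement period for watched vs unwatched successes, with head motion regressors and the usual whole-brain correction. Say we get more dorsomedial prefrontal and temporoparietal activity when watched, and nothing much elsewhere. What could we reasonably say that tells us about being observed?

Let's start with what the subtraction needs. It works most cleanly when trials differ only in their cue, as with simple button presses. Here we have a continuous movement, and being watched could change speed, force or corrections, none of which head motion regressors capture.

How different could those movements be? We have heavily trained people, and we compare only successes with the same distance, deadline and stopping criterion. That leaves some room for different trajectories, but a difference big enough to drive the contrast should show most readily in motor, premotor, superior parietal and cerebellar regions. Their absence doesn't prove identical movement, but a motor effect appearing only in dorsomedial prefrontal and temporoparietal cortex is a poor explanation.

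We should also consider effort, since these regions overlap the default network, which is suppressed during demanding tasks. Watched successes would have to be appreciably less demanding, and we would then expect accompanying changes in posterior cingulate or attention regions. With randomly interleaved trials at the same target size, that seems unlikely to dominate. We can check both ideas using success rates and the recorded movement times and trajectories.

So we could reasonably say that believing one is being watched and scored increases activity during successful skilled movement in regions associated with thinking about other people's minds. Considering the observers' judgement is the likeliest interpretation, though we haven't measured that thought directly. The claim covers observation and evaluation together, and it doesn't establish that this activity changes performance or that reward circuits are unaffected.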